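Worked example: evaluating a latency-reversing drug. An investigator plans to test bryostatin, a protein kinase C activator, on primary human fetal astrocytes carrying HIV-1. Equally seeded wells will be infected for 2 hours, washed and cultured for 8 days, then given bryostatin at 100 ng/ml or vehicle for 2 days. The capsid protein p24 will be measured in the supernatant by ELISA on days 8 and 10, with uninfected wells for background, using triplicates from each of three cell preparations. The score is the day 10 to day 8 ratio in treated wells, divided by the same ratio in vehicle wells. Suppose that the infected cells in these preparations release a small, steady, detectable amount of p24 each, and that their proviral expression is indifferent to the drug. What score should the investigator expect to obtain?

Supernatant p24 reflects the number of infected cells, the release per cell and the time allowed for accumulation. Dividing day 10 by day 8 corrects for differences in infection between wells. Dividing by the vehicle ratio then removes accumulation, decay and growth common to both groups.

Since release per cell is unchanged, bryostatin would have to alter the number of infected cells to move the score. Protein kinase C activation can encourage astrocyte division, but these cells cycle slowly, will probably be crowded after eight days, and have only 48 hours to respond. As a rough illustration, even 20% more cells by day 10 would add only about 10% to the p24 released over that interval, because the extra cells appear gradually. That is comparable to ordinary variation between wells and far short of a convincing, severalfold reactivation.

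After background subtraction, treated and vehicle wells should therefore show essentially the same day 10 to day 8 ratio. The investigator should expect a score of about 1, indicating no latency reversal.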